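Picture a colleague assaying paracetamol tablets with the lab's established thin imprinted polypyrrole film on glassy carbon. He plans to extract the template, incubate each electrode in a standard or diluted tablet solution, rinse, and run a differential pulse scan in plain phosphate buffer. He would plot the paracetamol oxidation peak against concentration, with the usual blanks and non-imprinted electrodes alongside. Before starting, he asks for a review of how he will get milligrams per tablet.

His plan is sound, and he can carry it out as written.

Thin imprinted films can mislead when binding is inferred from the blocking of a separate, dissolved redox probe. A probe that is strongly suppressed before template extraction may respond only weakly to rebinding afterwards. In that kind of assay, the probe has to be chosen by its response on the extracted film, against non-imprinted and analyte-free controls.

Here the scan takes place in plain buffer, and the current comes from oxidation of the captured paracetamol itself. There is no separate probe to select, so the ordinary calibration applies.

1. Prepare and extract the films by the established procedure, and record the usual buffer blank to give the background.
2. Weigh and powder several tablets. Dissolve a portion equal to one average tablet mass in a known volume, filter, and dilute into the working range, noting the dilution factor.
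3. Incubate the electrodes in standards or samples with the same time, stirring and temperature, so that uptake is comparable. Treat the planned non-imprinted electrodes identically.
4. Rinse each electrode in the same way, transfer it to fresh buffer, and scan through the oxidation peak. Use the first scan, since scanning oxidizes the captured drug.
5. Measure the peak height above its baseline, and fit i = a + bc over the linear range of the standards. The concentration in each diluted sample is then c = (i − a)/b.
6. Calculate milligrams per tablet as c × D × V × 151.16, where c is in mmol/L, D is the dilution factor, V is the original volume in litres, and 151.16 is the molar mass in mg/mmol.

He should go ahead with the assay and report the mean content and the spread of his replicates against the label claim.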